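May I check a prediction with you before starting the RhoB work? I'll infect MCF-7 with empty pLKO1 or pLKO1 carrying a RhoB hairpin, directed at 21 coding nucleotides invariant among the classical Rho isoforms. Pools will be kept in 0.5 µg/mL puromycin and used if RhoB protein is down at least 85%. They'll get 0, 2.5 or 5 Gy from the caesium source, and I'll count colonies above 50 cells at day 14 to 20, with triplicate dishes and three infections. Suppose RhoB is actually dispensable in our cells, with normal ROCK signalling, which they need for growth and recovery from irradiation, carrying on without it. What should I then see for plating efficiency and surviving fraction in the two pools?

If I imagine this experiment wrongly concluding that RhoB matters, with good knockdown and three consistent infections, I have to ask what the RhoB blot couldn't see. That takes me back to the hairpin. Its 21 nucleotides are invariant among the classical Rho isoforms, so the RhoA and RhoC transcripts carry the same perfect target. An 85% loss of RhoB shows that the hairpin works well, and the empty vector says nothing about its specificity.

Could enough RhoA and RhoC remain? Target accessibility and protein turnover differ, so I wouldn't assume identical depletion, but I would expect substantial loss of both. These are the proteins that would keep ROCK active without RhoB. Since your cells need ROCK for growth and recovery, the pools would behave alike only if those isoforms largely escaped or a small remainder sufficed, and I wouldn't count on either.

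I also wonder whether normalising to each pool's unirradiated plating efficiency would cancel the damage. It removes the baseline growth defect, but an additional failure to recover from irradiation remains. Cells with weaker knockdown may preferentially form colonies and soften the difference, though I doubt they would erase it.

So I expect the hairpin pool to have a lower plating efficiency, probably with smaller colonies, and lower surviving fractions at 2.5 and 5 Gy, with the larger proportional gap likely at 5 Gy. That would look like a requirement for RhoB even though it is dispensable. Before starting, I'd switch to two RhoB-specific hairpins, perhaps in the divergent 3′ untranslated region, add a non-targeting hairpin, and blot for RhoA and RhoC too. Those pools should match the control on both measures. If you keep the present hairpin, I'd expect hairpin-resistant RhoB at native levels not to rescue fully, while overexpressed RhoB could mislead by substituting for its relatives.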